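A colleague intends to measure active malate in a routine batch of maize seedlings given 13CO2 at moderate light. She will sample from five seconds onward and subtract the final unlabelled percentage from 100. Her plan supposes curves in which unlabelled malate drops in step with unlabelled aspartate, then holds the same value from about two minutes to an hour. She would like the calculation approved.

Reading the plateau also counts any slowly labelled malate, and in maize can give more than double the early estimate. Her curves, however, track aspartate and then stop moving, so no slow malate is raising the figure.

Since this behaviour varies between labs, she should record the routine cross-check from the same samples: 100 minus the intercept of unlabelled malate (%) regressed on unlabelled aspartate (%) over 0–20 s, which assumes matching labelling rates. With such curves the values should agree. I approve the plateau calculation as planned.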